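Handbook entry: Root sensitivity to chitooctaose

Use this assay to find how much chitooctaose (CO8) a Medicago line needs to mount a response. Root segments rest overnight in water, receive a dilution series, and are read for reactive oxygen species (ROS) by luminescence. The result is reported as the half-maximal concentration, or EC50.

1. Pretreat segments for 30 minutes with 1 mM acetazolamide. This inhibits root chitinases, which otherwise destroy about half the CO8 within 10 minutes and make cells seem less sensitive.
2. Include 1 mM acetazolamide in every CO8 dilution, because living roots keep secreting enzymes. Record immediately, expecting a stronger burst.
3. Run a solvent-matched series without inhibitor to reveal its effect, and subtract each series' own CO8-free blank.
4. Report both EC50 values, fitted with separate maxima. The inhibited value should better reflect cellular sensitivity, although protection is incomplete.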